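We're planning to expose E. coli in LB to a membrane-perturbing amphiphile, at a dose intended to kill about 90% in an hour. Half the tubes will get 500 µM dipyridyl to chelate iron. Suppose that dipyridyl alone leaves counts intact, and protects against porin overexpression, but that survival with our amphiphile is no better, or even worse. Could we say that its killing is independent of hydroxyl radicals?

Both controls validate your tool somewhere other than where you need it. What an intervention does depends on the state of the cell, so it can be benign at rest, helpful under one stress and damaging under another.

Your chelator-only and porin cultures cover the first two situations. Neither shows what happens to radicals when the amphiphile is present, so you could declare them irrelevant using cells that actually contain more of them.

Dipyridyl can pass both those controls and still increase the radical signal, DNA breaks and killing from a membrane-active compound. It may deepen a shortage of usable iron, but that is untested. The reversal is known for one compound in one strain, and results elsewhere are mixed, so check yours. Worse survival would indicate an interaction and leave the radical question open.

Give solvent and amphiphile cultures 0, 250 or 500 µM dipyridyl, with at least three biological replicates. Calculate log killing against the solvent control at the same chelator dose. Measure radicals in each by hydroxyphenyl fluorescein cytometry, including no-dye samples, and interpret absent rescue only if the signal is suppressed. Finally, repeat without chelator in air and anaerobically, using anaerobic starters and oxygen-purged medium. Undiminished killing there would let you say that reactive oxygen is not required, although it might still contribute in air.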